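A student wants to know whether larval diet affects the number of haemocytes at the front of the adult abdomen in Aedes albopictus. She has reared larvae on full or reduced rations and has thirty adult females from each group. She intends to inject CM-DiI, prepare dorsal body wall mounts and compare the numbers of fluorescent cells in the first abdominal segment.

**Why might her mounts give misleading numbers?**

The first segment adjoins the flight muscles. Dissection ruptures their fibres, which then incorporate a dye that otherwise selects haemocytes. Cells disappear against the bright muscle, giving an undercount that rinsing cannot be trusted to prevent.

**How should she collect the data instead?**

She should leave each female in one piece. After injecting about 75 µM CM-DiI plus 0.75 mM Hoechst 33342 in PBS, she waits 20 minutes at 27°C and immobilises the insect with cold. She positions it back upwards, parts the wings without pressing the thorax, and promptly counts through the cuticle between fixed landmarks. Both diet groups need a visibility check, since dark cuticle or scales can conceal cells.

**How can she tell how much dissection matters in this species?**

No dependable figure is available, so she must measure it. She counts several females intact, dissects them and scores the same area again. For each, the first count minus the second estimates the loss, and newly stained fibres implicate muscle.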